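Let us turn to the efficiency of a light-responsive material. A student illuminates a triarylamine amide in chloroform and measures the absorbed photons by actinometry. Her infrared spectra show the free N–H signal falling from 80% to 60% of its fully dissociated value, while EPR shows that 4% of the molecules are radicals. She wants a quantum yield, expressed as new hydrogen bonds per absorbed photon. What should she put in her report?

She should report the yield as an upper limit: 0.20 times the moles of amide groups, divided by the moles of absorbed photons. The real yield might be zero. Each radical cation can change the spectra of several molecules, apparently by mixed-valence association, so lost free N–H need not represent new bonds. Nor can she just subtract 4%. Absorption near 3200 and 1566 cm⁻¹ points to those oxidised species. To claim any positive yield, she needs growth at 3290 and 1655 cm⁻¹ beyond a dark control, backed by structural evidence such as scattering.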